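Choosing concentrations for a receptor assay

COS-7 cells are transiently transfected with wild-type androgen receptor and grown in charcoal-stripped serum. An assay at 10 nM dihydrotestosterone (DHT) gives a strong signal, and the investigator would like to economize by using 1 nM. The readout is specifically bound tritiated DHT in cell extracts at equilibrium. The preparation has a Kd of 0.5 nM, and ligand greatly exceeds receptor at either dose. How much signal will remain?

Most people would scale the signal by receptor occupancy, and here that is correct.

Such scaling becomes unreliable when the signal depends on transcription. In transfected COS-7 cells, a natural PSA promoter can respond strongly to 10 nM DHT and barely at all to 1 nM, although a tandem-element reporter responds well to both. That pattern varies among laboratories, so anyone using a reporter should check it by titrating their own construct.

This assay, however, counts bound hormone. No promoter stands between binding and signal, so the ordinary equation applies:

bound = Bmax × c/(Kd + c).

Because ligand is in excess, the added concentration approximates the free concentration c. Occupancy is 10/10.5, or 0.95, at 10 nM, and 1/1.5, or 0.67, at 1 nM. Dividing the second by the first shows that about 70% of the specific counts should remain.

Proceed at 1 nM. As usual, subtract nonspecific binding measured in parallel tubes containing excess unlabeled DHT.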